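Cell biologists time protein export by tethering a fluorescent cargo inside the cell and freeing it with biotin. After long starvation, this cargo can lag while other assays show normal transport, possibly because release itself has slowed. More cargoes on the same tether cannot settle the matter. In general, tests that share a step also share its failures.

Exercise

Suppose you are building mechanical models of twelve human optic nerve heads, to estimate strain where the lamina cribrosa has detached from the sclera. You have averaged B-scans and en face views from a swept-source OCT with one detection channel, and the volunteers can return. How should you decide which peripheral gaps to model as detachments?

Solution

Requiring a gap in several views is tempting, but the views are like the extra cargoes, and the detector is their common tether. It records just one polarization component. Birefringent scleral collagen alters polarization, so intact tissue can form a dark band in every view, however much you average. Your model would then contain a cut that the eye lacks.

Change the detection, as the biologist changes the release mechanism. Rescan with a dense volume on an instrument that records two orthogonal channels, with balanced reference powers. Find each gap in the conventional-style image, |E1 + E2|², then inspect the same slice in the polarization-independent image, |E1|² + |E2|². Model it as intact if it fills in, and as detached if it persists without shadowing. Label any gap you cannot rescan as suspected, with birefringence artifact not excluded.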